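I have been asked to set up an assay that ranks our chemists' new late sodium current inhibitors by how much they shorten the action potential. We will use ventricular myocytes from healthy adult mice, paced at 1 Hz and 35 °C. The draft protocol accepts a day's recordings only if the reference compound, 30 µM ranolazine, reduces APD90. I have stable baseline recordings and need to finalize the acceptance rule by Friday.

This rule would make me discard good recording days. Ranolazine at 30 µM inhibits late current but lengthens mouse APD90. The near absence of IKr offers no protection, because it removes only one possible off-target. Presumably the drug acts on other currents as well.

I will try 10 µM eleclazine as the reference. It is more selective and shortens APD90 even in wild-type myocytes, which suggests that healthy cells have enough late current for our purpose.

First I will confirm block at that concentration in voltage clamp. Next I will pilot eleclazine, ranolazine and time-matched vehicle in separate cells, scoring each as 100 × (treated APD90 − baseline APD90)/baseline APD90. The acceptance threshold will come from the separation between eleclazine and vehicle on our rig, since existing evidence is too sparse to supply one.

Our new compounds could have extra targets too. I will therefore measure late current directly before calling any of them inactive. One that blocks the current yet lengthens APD90 gets flagged for selectivity testing.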